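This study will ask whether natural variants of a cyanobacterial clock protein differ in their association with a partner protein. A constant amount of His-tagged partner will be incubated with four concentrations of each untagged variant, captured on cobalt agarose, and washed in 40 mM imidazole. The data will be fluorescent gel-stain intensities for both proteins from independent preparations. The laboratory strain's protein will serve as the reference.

**Primary outcome.** We will measure clock protein recovered at fixed partner input, minus its recovery from partner-free beads at the same concentration. Each variant's value will be divided by the reference value at that concentration. Bead volume, washing and loading will be uniform, and protein-specific standards on every gel will provide pmol amounts.

**Normalization rule.** Recovered partner will not be the default denominator. Association could protect it from loss in imidazole, in which case division would remove some of the variation we aim to detect. Whether this pair behaves that way is unknown. We will therefore present partner recovery separately for all conditions, including a partner-only control. Any consistent dependence on concentration or variant will rule out normalization. Agreement with that control, within random scatter, will permit it.

**Sensitivity and interpretation.** Both calculations will be tabulated to show the denominator's influence. Outcomes will be treated as semiquantitative, and no affinities will be inferred. Apparent defects will be retested by immobilizing biotinylated clock protein, allowing that their magnitude may change.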